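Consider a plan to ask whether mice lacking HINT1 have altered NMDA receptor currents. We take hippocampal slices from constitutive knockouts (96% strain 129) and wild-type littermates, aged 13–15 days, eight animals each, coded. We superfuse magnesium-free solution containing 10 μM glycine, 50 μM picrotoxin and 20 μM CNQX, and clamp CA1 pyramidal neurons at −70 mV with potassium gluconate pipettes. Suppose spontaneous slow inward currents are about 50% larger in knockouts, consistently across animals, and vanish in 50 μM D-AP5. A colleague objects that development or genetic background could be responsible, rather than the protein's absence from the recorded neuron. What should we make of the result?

I picture the recorded neuron spending two weeks without HINT1, then being sliced, rested and bathed in magnesium-free solution. Its NMDA receptors lose their block and can conduct at −70 mV, while AMPA and GABA-A inputs fall silent. CNQX competes somewhat at the glycine site, but the added glycine offsets that. The pipette gradually dialyses the cell, yet each arrival of glutamate still opens NMDA receptors, as D-AP5 confirms.

Could the wait change its state? Without magnesium or inhibition, its neighbours may fire together and alter its synapses. CNQX limits that recruitment, and wild-type cells experience the same bath, so exposure would have to differ systematically to fake a consistent 50% gap. That is unlikely in coded recordings, although greater glutamate release could be part of the real phenotype.

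My colleague is right that this neuron may have developed differently, but that would still be a consequence of lacking HINT1, which is what we asked about. Background is a weaker candidate, because littermates on a largely uniform 129 background share most variation. A variant linked to the targeted locus remains possible, but it would need a large effect on these particular currents, and nothing suggests one.

I would accept the result: at 13–15 days, HINT1 knockouts have roughly 50% larger spontaneous NMDA receptor-mediated currents in CA1 under these conditions. It doesn't establish that HINT1 acts within the recorded neuron or directly on the receptor. Sparse postnatal deletion or rescue would address that further question, but the present conclusion doesn't need it.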